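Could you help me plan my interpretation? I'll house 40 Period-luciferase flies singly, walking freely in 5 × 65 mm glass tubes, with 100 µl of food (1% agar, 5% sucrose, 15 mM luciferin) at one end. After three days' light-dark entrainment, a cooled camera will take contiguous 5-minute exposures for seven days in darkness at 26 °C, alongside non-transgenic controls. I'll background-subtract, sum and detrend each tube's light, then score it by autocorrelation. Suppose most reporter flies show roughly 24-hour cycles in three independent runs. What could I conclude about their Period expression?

Let's start with what makes a photon. We need luciferase, luciferin, oxygen and ATP, and we want the enzyme to be what varies over the day. Luciferase activity turns over quickly enough in luciferin-fed flies to follow a daily cycle, while the non-transgenic tubes tell us how much light comes from food, glass and camera.

Now, our flies can walk away from the food, so could we be watching a feeding rhythm? For that, internal luciferin would have to rise and fall enough each day to account for the whole oscillation. But the food is only seconds away, it is their only source of sugar and water, and they take many small meals after three days of loading at 15 mM. The gut and haemolymph smooth that intake. Feeding could nudge the amplitude or phase, but it is unlikely to rival the severalfold swing in period transcription. At roughly 1–2 µl eaten daily, the food also lasts, and a gradual decline in signal is what our detrending removes.

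What about movement? A walking fly spreads its light into a smear, but we sum the whole tube over contiguous exposures, so we collect nearly the same light. Posture and shading near the ends should add only modest variation.

So we could conclude that Period reporter expression oscillates with a circadian period in most flies and persists without a light cycle, which is good evidence of free-running, clock-driven Period expression. If the construct is a promoter fusion, we are reading transcription, and if it is a protein fusion, we are approximating PER abundance. The signal comes mostly from peripheral tissues such as the eyes, so it does not specifically report the brain's pacemaker neurons, and some damping over the week would be normal.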